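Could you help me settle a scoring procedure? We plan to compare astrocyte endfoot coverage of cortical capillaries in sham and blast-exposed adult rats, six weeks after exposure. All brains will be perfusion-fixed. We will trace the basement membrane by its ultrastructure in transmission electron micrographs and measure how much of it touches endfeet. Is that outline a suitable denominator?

Yes, it is. Basement membrane outlines become troublesome when they come from collagen IV immunostaining, because in perfusion-fixed adult rat cortex that signal very often fades along GFAP-rich segments, which then drop out of the mask. You will recognize the membrane by its structure, so antibody staining has no say in which capillaries you measure.

1. Code the samples so that the person tracing cannot tell the groups apart.
2. Sample fields systematically from a random start, using the same capillary criteria throughout.
3. Trace the outer basement membrane around each complete cross-section.
4. Measure the length directly apposed by astrocyte endfeet.
5. Calculate percentage coverage as 100 × apposed length ÷ total traced length.
6. Average the profiles within each rat, and compare groups with the animal as the unit.

Record endfoot swelling separately, since a swollen endfoot can still cover the wall. You need no additional vessel label, so go ahead with the traced membrane as your denominator.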